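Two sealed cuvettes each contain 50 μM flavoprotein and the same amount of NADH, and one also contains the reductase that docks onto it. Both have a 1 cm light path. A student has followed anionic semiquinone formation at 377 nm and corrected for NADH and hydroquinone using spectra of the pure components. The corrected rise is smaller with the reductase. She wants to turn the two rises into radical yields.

Beer's law gives a corrected rise of Δε × l × c, where Δε is the semiquinone-minus-oxidized coefficient, l is path length and c is radical concentration. If docking removes absorbance D, the apparent concentration becomes c − D/(Δε × l). More radical can thus look like less.

Two unknowns require separate measurements. Measure the optical loss by mixing preformed semiquinone anaerobically with reductase and comparing against the dilution-corrected summed spectra, checking radical retention by electron paramagnetic resonance (EPR). Obtain c for both reactions from nonsaturating EPR double integrals calibrated against spin standards.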